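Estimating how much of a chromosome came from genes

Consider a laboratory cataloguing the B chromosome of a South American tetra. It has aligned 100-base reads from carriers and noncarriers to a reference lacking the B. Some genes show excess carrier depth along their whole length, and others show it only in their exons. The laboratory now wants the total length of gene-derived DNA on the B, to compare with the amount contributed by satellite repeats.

The usual approach multiplies each elevated interval by its extra copy number and sums the products, which can greatly underestimate the total. Introns that have diverged too far for short reads to align show no excess, so a long, complete duplicate gets counted as a compact retrocopy.

First normalize depths to their genome-wide means. From the exonic carrier-to-noncarrier ratio R, estimate 2R − 2 extra copies per single-copy diploid locus, checking that noncarrier coverage is adequate.

Next determine which length to multiply. Align long reads from both groups with a genomic aligner. Where carrier excess extends through introns much richer in variants than the exons, count the full span. Separately realign candidate reads, including clipped and unmapped ones, with a splice-aware program such as GMAP, because standard genomic settings can overlook real retrocopies. Where reads join exons directly, count the spliced length. Verify each structure in additional carriers.

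How often introns escape detection has not been measured, so no general correction factor exists. For unresolved genes, report totals under both structures.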